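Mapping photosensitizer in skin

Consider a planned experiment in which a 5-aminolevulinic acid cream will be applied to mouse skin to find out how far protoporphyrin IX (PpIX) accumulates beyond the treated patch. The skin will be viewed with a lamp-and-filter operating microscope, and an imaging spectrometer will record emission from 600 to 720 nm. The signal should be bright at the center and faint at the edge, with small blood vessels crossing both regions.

The faint edge is where the background model matters most. It is natural to assume a falling background, because skin autofluorescence falls at these wavelengths. Under a filtered lamp, however, the total background can rise, as is known from the Zeiss Pentero with Blue 400. A fit unable to follow that rise probably underestimates weak PpIX and would make the patch look too small. The default for skin should therefore also be a slope of either sign.

Each spectrum is modeled as a times the PpIX reference, plus weighted photoproduct references, plus the line b₀ + b₁(λ − 660)/60, with no sign restriction on b₁.

Detection is then decided locally, since blood strongly raises the detection limit and no single concentration suits both vessels and the skin between them. With design matrix A and residual variance s², the coefficient covariance is s²(AᵀA)⁻¹, which yields a 99.99% confidence half-width h for a. Near the limit, this test misses roughly half the pixels that contain PpIX. Outline the pixels where a exceeds h, and report that outline as the minimum extent of accumulation.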